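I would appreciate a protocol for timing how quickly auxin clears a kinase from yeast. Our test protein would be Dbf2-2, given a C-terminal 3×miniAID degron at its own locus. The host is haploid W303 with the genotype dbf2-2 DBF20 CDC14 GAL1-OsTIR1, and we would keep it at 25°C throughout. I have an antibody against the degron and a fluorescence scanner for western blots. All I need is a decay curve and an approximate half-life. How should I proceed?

You can use ordinary one-step tagging. This fusion does cause trouble in W303 cells from which DBF20 has been deleted. There, miniAID on the C terminus of dbf2-2 kills without induction, largely because too little Cdc14 phosphatase is freed from the nucleolus, and the strain needs the allele CDC14-TAB6-1 to loosen that anchoring.

Your host retains DBF20. Its product is the paralogue of Dbf2 and keeps cells alive even when DBF2 is deleted outright. Whether the tag weakens the kinase or reduces its amount, you therefore have another kinase to support mitotic exit, and you can leave CDC14 alone.

1. Amplify 3×miniAID-kanMX with flanking homology that places it in frame immediately after the last sense codon of dbf2-2.

2. Transform, allow the cells to recover in rich medium, and select on G418 at 25°C. Confirm the integration by PCR and sequencing.

3. Grow a confirmed clone to early log phase in 2% raffinose. Add galactose to 1% and allow an hour or two for the ubiquitin ligase component OsTir1 to accumulate.

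4. Take a starting sample and divide the culture. Give one half 0.25 mM indoleacetic acid and the other an equal volume of solvent.

5. Collect equal amounts of cells at 10, 20, 30, 60 and 120 minutes, quenching each sample at once in trichloroacetic acid.

6. Blot with your degron antibody, including an untagged extract to identify background bands. Keep signals within the scanner's linear range, normalise to total protein, and express each as a fraction of the starting value.

7. Plot the natural logarithm of that fraction against time. Over the straight portion, the apparent half-life is 0.693 divided by the magnitude of the slope.

Expect the culture to go on dividing after auxin addition, since Dbf20 remains. Build the strain as you proposed and judge degradation from the blots.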